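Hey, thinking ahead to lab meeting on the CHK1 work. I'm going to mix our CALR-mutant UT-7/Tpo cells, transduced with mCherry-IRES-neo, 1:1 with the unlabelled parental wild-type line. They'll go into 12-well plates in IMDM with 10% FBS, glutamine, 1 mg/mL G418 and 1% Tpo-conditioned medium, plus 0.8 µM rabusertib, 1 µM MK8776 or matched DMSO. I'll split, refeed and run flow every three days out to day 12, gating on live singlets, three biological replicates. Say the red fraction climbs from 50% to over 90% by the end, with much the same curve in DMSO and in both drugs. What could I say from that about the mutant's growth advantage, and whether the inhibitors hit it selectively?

I start from what a competition assay assumes, which is that both populations can live in the shared medium. Keeping a selection antibiotic in is fine when both partners carry the resistance marker. Here the mutant has mCherry-IRES-neo, the parental line is untransduced, and every well contains 1 mg/mL G418. That is a full selection dose, which should kill most sensitive cells over roughly a week.

Is that enough to explain the curve? Going from 50% to 90% is a ninefold change in ratio, or just over three doublings' difference in twelve days. Merely arresting the parental cells would do that. It would happen in DMSO and both drugs alike, and the live gate would discard the dying cells, making their loss look like mutant outgrowth.

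I also wonder whether mCherry or the transduction changes fitness. It would need to confer about a quarter of an extra doubling per day, whereas fluorescent proteins are usually neutral or slightly costly. That is a poor explanation beside an antibiotic that only one line resists.

Could the matching curves still show that the inhibitors are unselective? I don't think so. If the competitor is being eliminated, the survivors will be mostly red even when a drug kills a substantial share of the mutant cells.

I would therefore read this result as G418 selection, supporting no conclusion about either a CALR growth advantage or CHK1 selectivity. I'd wash out G418 before mixing and omit it throughout, or give the wild-type line a matched neo vector in another colour. Parental cells alone in the present medium would confirm the problem, and a labelled versus unlabelled wild-type mix would cover the label. In the rerun, I'd add counting beads and follow the red to non-red ratio. A rise in DMSO would suggest a mutant advantage, and a fall in drug relative to DMSO would indicate selective inhibition.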